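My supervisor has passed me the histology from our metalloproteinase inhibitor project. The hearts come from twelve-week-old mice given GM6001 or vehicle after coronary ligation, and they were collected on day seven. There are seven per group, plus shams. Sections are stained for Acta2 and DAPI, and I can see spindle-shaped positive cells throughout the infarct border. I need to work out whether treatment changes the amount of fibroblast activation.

Acta2 together with GM6001 makes me think of resected adult zebrafish hearts. There, fibroblasts induce postnb and fn1a/b without a detectable gain in acta2, and the extra interstitial Acta2+ cells under the inhibitor lack a col1a2 reporter. In that model I couldn't read the count as activation.

These are adult mice, though. Fibroblasts in injured adult mammalian hearts do induce Acta2, and myofibroblasts are abundant about a week after infarction. The standard readout suits this job, so I'll use it.

I'll have the slides coded, check that arterial smooth muscle is bright, and fix one threshold for the whole batch. Then I'll sample matched infarct and border fields, exclude vessel walls, and count nucleated interstitial Acta2+ cells per square millimetre. Shams will give me the baseline. I'll average the fields within each mouse and compare the inhibitor and vehicle groups using animals as replicates.

I'll report the difference in myofibroblast density, with its confidence interval, as our measure of the change in fibroblast activation.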